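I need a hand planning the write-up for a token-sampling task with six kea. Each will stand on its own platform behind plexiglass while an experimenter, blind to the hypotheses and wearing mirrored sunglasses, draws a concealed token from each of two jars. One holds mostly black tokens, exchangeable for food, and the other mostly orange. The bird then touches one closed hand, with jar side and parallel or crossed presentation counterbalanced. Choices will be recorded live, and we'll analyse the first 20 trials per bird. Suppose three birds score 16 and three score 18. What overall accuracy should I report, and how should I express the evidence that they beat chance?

From the kea's position, each trial involves watching two draws, following the hands briefly and touching one. Could it be reading the experimenter instead? The tokens are concealed, the eyes are covered and the experimenter is blind to the hypotheses, so little is available, and counterbalancing keeps a side habit near 50%.

Its touch then has to be recorded correctly. Live scoring could misread a hesitant approach, but touching one of two separated fists is a clear response. Turning chance performance into your result would take about 42 favourable errors in 120 trials, which is implausible. Just state that choices were scored live, and define a correct choice as the hand from the mostly black jar, whichever token it held.

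Report 85% accuracy (102/120 trials; individual range 80–90%). Give exact two-sided binomial tests against 50% for each bird: p = 0.012 for 16/20 and p = 0.0004 for 18/20. All six remain significant after Holm correction. For the group, use the bird as the unit, giving a mean of 85% with an approximate t-based 95% confidence interval of 79–91%, and six of six above chance (two-sided sign test, p = 0.031). You can say that every bird chose the hand from the favourable jar more often than chance.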